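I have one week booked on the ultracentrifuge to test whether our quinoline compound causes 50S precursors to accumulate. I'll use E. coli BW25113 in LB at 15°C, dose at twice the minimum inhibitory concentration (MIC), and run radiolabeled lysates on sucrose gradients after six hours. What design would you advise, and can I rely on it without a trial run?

Run vehicle, vancomycin and chloramphenicol beside your compound, matching multiples of MICs measured at 15°C. Add [14C]-uridine with the drugs, and read counts and A260 at one hour as well as six.

You can adopt those controls and times without a pilot. In your conditions, chloramphenicol gives abnormal particles within an hour, and vancomycin gives an unidentified particle near 40S by six. Evidence for the latter is confined to this setup, but it means your late peak alone couldn't establish a precursor.

What you can't count on is that the early sample will separate your compound from vancomycin. Try that comparison first. Also test the fractions for unprocessed 23S against vehicle, and for DeaD and missing late proteins. After three hours' labeling, wash out the drug and chase with a 1000-fold excess of unlabeled uridine, beside vehicle. Productive precursors should become 50S and 70S, while a lingering peak is inconclusive. Whether composition or chase discriminates against vancomycin's particle is unknown, and you would need to test that particle yourself.

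Use the booking for all four treatments at both times, and save the fractions.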